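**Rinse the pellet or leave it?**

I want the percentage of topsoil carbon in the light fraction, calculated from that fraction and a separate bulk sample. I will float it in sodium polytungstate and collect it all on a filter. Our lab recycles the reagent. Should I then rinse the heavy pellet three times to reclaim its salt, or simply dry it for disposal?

**Best answer**

Rinsing one fraction of a sample raises a fair concern, because a wash can remove target along with contaminant. Acetone used to clear milk fat from collecting particles can similarly carry off the pollutants under study. Your pellet may well lose organic matter, as three rinses after a sodium-based liquid typically cost about a tenth of soil carbon.

To bias an answer, though, the depleted material must enter the calculation. Your numerator is already on the filter, and your denominator comes from untreated soil. Nothing done to the pellet can change either.

Rinse it and reclaim the reagent as usual, then report 100 × light-fraction carbon / bulk carbon, both per kilogram of soil.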